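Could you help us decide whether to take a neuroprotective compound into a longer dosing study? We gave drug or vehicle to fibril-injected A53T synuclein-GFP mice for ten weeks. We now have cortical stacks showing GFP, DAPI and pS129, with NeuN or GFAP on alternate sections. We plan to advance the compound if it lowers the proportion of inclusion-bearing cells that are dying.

Most people would compare pyknosis among GFP/pS129 double-positive cells. However, the occasional inclusion without pS129 often belongs to a dying cell, so that comparison omits deaths and could distort your decision.

Instead, blind the treatment labels and identify bright, compact or flame-shaped GFP inclusions with pS129 switched off, using unseeded transgenics for thresholds. Calculate each animal's pyknotic fraction across all these cells, then annotate phosphorylation. Compare treatments within neurons and astrocytes separately, since a larger share of long-surviving astrocytes can mimic protection. Base the decision on those comparisons.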